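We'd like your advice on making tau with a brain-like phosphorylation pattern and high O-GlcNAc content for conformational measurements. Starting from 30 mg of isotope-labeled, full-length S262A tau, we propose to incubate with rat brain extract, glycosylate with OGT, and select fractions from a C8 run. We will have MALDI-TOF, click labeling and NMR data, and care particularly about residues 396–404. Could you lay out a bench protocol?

Add the sugar and enrich the product before the tau meets the extract. OGT modifies tau only partly, and C8 enriches the glycosylated protein while it is unphosphorylated. On limited evidence, MALDI-TOF detects no enrichment after phosphorylation, even with just four or five phosphates. Heavy ERK2 phosphorylation does raise glycosylation about 1.4-fold, but that is no reason to depend on a final column run.

1. Combine 0.83 mM tau, 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6. Hold at 31°C for three days. Keep some unglycosylated tau as a control.

2. Heat to 75°C and centrifuge. Separate the supernatant on C8 using a 25-minute gradient of 21.5–41% acetonitrile in 0.1% TFA, collecting fractions across the peak.

3. Verify that the fractions differ in sugar content by click labeling and MALDI-TOF, allowing 203 Da per GlcNAc. Combine the richest.

4. Lyophilize and desalt the poorer fractions, then repeat the OGT reaction and separation. The two rounds should retain about a third of the input, approaching 10 mg, with two sugars per molecule on average and S400 about 60% occupied.

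5. Incubate the enriched tau at 10 µM with extract, Mg-ATP and okadaic acid for 24 hours. Include 10 µM PUGNAc to inhibit sugar removal. Treat the control identically.

6. Heat, centrifuge, desalt and lyophilize both samples.

7. Compare their phosphate counts, at 80 Da each, and their site occupancies by NMR.

The site measurements matter especially in your region. Total phosphate will shift only slightly, and most sites will change little, but sugar at S400 lowers extract phosphorylation of S404 by nearly a third. Any serine occupied by sugar is also unavailable for phosphate.

This route is workable, although it hasn't been shown to give better final yield or occupancy than the reverse order. Use it for this batch, and interpret the conformational data alongside the measured S404 occupancy.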